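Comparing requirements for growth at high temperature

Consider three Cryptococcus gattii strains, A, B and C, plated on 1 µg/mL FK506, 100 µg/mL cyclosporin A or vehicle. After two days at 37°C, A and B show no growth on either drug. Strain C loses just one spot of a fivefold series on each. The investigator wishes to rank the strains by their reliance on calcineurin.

The fivefold reduction in C is best read as a floor. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so their agreement looks like independent confirmation. Yet a single strain can retain calcineurin activity under both, and the collapse of A and B reveals little about conditions inside C. Removing the enzyme will probably cost C considerably more.

To build the ranking, delete the catalytic subunit twice independently in each strain, and restore it at its own locus where possible. Repeat the plates with parents and mutants at 24°C and 37°C. Count the spots each untreated mutant loses relative to its parent, discounting any loss at 24°C. A loss in C exceeding the one spot caused by treatment points to partial inhibition.

Mutants of C may still outgrow those of A and B. That difference can be real and yet confined to agar. Grow all strains in shaken liquid, in triplicate at both temperatures for up to four days, and describe C as generally less reliant only if its mutants remain ahead.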